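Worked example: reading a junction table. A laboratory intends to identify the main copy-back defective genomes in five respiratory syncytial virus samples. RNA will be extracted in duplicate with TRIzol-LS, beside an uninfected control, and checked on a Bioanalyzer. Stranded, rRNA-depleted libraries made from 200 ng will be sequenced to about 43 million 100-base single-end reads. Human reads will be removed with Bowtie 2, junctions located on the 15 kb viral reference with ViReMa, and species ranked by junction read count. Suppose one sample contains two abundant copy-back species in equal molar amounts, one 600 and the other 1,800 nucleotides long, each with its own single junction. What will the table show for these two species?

The table will show two leading entries with roughly equal junction read counts, each with its own break and rejoin positions.

Every molecule carries one junction, whatever its length, so equal molar amounts supply equal numbers of junctions. Library preparation breaks the RNA into short fragments, and a read counts only if it crosses the junction with enough sequence on both sides to align. The 1,800-nucleotide species yields about three times as many reads overall, but the fraction crossing its junction is about a third as large. The two factors cancel.

As a rough illustration, suppose there are 50 usable read start positions around each junction. If the shorter species yields 12,000 reads, about 12,000 × 50/600, or 1,000, will count. The longer yields 36,000 reads, of which 36,000 × 50/1,800, again 1,000, will count.

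Could the alignment strategy lose one species or promote a false one? That would require a junction whose flanks could not be placed, or an artefact recurring as often as an abundant real junction. Here, 100-base reads cross each junction at many offsets, and flanks of about 25 bases are almost always unique in a 15 kb genome. Stray chimeras generally fall among the low-count entries. Programs may place a junction a few bases apart, but that would not change which species dominate.

The two species will rank close together at about 1:1, reflecting their molar abundance with no length correction needed.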